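A test designed around familiar successes will fail the genuine cases that don't resemble them.

One program finds drug pockets by counting clusters of simulated probes. Its cutoff, set on soluble proteins, rejects many real receptor pockets, probably partly because competing sites draw probes away. Ranking within each structure works better.

Chemists likewise often trust a site tagged by a light-activated drug analogue only if the original drug prevents tagging. With weak, greasy drugs, real sites can fail, possibly because both molecules fit at once.

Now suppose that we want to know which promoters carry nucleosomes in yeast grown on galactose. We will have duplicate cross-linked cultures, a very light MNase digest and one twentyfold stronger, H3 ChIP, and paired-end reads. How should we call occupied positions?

You will be tempted to define a nucleosome by its familiar length, and any such definition erases the exceptions. Length would be our score cutoff, our compulsory test. The exceptions are fragile nucleosomes, which even the light digest cuts internally, so their promoters would seem unoccupied. Mix all lengths together and intact particles dominate, rather as competing pockets may.

So call ordinary nucleosomes from 140–200 bp fragments, but seek fragile ones in the light digest's fragments under 140 bp. Normalize each class to its own total within each digest. Find short-fragment peaks sitting in full-length troughs, and confirm that they fade in the stronger digest.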